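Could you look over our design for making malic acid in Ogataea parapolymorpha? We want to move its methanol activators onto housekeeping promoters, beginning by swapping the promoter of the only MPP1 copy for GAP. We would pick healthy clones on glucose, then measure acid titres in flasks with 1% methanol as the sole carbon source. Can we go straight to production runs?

Test on methanol first. One GAP-driven replacement copy supplies too little activator in Komagataella phaffii, which grows slowly, and Candida boidinii, which cannot grow. Two copies rescue the former, but three only partly rescue the latter. Your species might behave differently, and glucose cannot tell you. If formaldehyde toxicity contributes to the slowing, glucose would hide that too.

Follow two or three copy-verified clones beside the native-promoter parent for several days in 1% methanol, measuring growth and malic acid yield. Should they trail, add a copy and retest. Should they still trail, produce with the native promoter.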